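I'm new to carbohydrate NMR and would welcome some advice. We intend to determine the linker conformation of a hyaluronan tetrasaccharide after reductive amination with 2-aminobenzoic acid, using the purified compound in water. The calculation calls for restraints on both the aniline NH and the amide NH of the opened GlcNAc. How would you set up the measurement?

Bring the sample to pH 9.4 and cool it to 5 °C. Textbook exchange rates would steer you toward pH 6 and warn that the amide will be gone above 9, yet 9.4 is the optimum for this pair of protons in your compound. Use a 1 mM solution in 95% H2O/5% D2O, with no buffer, and take the three-bond couplings from the splittings in a 1D proton spectrum. To include restraints gathered at pH 6, first make sure that the nonexchangeable shifts agree, and then fit everything together.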